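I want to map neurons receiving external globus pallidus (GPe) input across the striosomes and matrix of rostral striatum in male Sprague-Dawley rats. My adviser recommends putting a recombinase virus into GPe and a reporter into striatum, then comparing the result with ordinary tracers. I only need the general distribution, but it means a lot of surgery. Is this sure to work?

Yes, it is worth doing, and with AAV1-Flpo the pattern is established in your pathway in male rats. Nearly all labeled neurons lie in matrix, as most GPe boutons do. It isn't guaranteed with your stock, because different labs have had different outcomes, so do the comparison first.

Without it, you would be guessing. The usual guess is that AAV1 will run backward along the massive striatal projection, so people abandon the design. But conventional retrograde tracing labels the two compartments at equal density, which is a plainly different picture.

Here is a workable protocol, though it hasn't been weighed against competing ones.

1. Deliver AAV1-Flpo to GPe at 7 × 10^12 vg/mL.
2. After one week, deliver the Flp-dependent reporter to rostral striatum. Leave it for longer than two weeks.
3. Use other rats for two reference maps from those GPe coordinates. One shows anterogradely labeled boutons. The other uses 5% FluoroGold, with a survival of four days or more.
4. Prepare controls lacking Flpo. Mix the dependent reporter with an always-on reporter that shares its capsid but has another color. The first reveals leak, and the second reveals regional bias.
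5. Find striosomes with a mu-opioid receptor stain and count matched areas inside them and in the matrix alongside. Even random labeling puts most cells in matrix, so totals mislead.
6. Back up essential connections with optogenetic recording, which demonstrates input but not the path the virus took.

A good match won't prove forward transsynaptic spread. That is the leading explanation, but a virus taken up preferentially by matrix axons would pass too. Your broad map can tolerate some retrograde cells, unlike a claim that recipients project back to GPe.

Choose another mapping method if the checks fail. If labeling follows boutons rather than FluoroGold and both controls behave, go ahead and describe the neurons as putative recipients.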